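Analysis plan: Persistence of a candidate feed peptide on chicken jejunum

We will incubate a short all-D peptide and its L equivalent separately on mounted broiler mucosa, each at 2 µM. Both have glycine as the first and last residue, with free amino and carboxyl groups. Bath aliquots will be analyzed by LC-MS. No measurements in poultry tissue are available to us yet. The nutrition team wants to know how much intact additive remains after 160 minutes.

The natural first move is to assume near-complete survival and measure only the endpoint. However, achiral glycine is unchanged by D-substitution, and mucosal enzymes may still remove it regardless of its neighbors.

We will therefore plan on twice the L half-life, using 80 minutes for the D peptide until the L value is available. Applying 2^(−t/half-life) predicts 25% remaining. Half-lives of 40 and 160 minutes give a planning range of about 6% to 50%. Calibration will cover 0.02 to 2.5 µM, with sensitivity verified after quenching.

For both forms, acquisition will include N-trimmed, C-trimmed and doubly trimmed products, since their principal fragments may differ.

These starting values are weakly supported, results from different labs conflict, and chicken tissue may behave differently. A pilot will test them at 0, 15, 30, 60, 100 and 160 minutes. We will estimate each half-life as −0.693 divided by the slope of ln(concentration) versus time, check linearity, and attribute loss to digestion only where fragments accompany it.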